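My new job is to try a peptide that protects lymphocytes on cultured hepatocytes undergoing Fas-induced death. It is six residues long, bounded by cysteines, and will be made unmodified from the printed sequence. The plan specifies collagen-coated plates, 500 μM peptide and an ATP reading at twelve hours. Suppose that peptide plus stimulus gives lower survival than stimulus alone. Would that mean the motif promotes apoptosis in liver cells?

I would be blaming the cell type when the molecule may have changed too. Printed sequences often omit terminal groups, and those can alter activity. In lymphocytes, such a peptide protects when acetylated and amidated, but can be severely toxic with free ends, which ours would have. That evidence is slight, and for hepatocytes it's only a suspicion. Even so, I could mistake direct toxicity for tissue-specific signalling.

I'll check the published termini and get the doubly capped form. Then I'll compare both forms without stimulus, from 10 to 600 μM for twelve hours, reading ATP and membrane integrity. If free ends are responsible, only the unmodified peptide should do harm. I'll judge effects on apoptosis using reduced, capped peptide at doses leaving about 90% viability or more.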